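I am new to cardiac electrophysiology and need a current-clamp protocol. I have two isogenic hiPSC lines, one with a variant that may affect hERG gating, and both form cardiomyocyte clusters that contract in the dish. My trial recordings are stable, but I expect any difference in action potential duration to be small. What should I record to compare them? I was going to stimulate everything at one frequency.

Make spontaneous APD90 an endpoint alongside paced APD90, and correct for two tests. A fixed frequency controls rate but may shrink your effect, probably because stimuli arrive before altered gating has shifted the late-diastolic voltage.

Start with 1–2 minutes of free beating without holding current. Next, give 3 ms pulses at 1.2–1.3 times threshold for roughly a minute at 1 Hz, or the slowest rate that controls both lines. Explore down to 0.2 Hz if you can, then 2, 3 and 4 Hz. Report capture at each, since faster rates weed out long-APD clusters.

From at least ten consecutive steady beats per condition, get APD20, APD50, APD90, cycle length, amplitude, upstroke velocity, the most negative voltage and the voltage just before firing. Should the longer-APD line beat more slowly, compare clusters with similar cycle lengths.

A slower upstroke, longer APD20 and a depolarised take-off that disappears with pacing point to a diastolic cause. That explanation rests on little evidence, so check hERG deactivation in your own cells.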